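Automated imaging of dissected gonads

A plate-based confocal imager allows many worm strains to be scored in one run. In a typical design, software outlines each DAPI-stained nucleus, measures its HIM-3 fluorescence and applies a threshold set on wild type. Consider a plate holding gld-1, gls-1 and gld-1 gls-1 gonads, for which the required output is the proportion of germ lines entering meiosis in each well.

No HIM-3 threshold can score the double mutant reliably, because its cells can enter meiosis without detectable HIM-3. Removing RNA regulators can erase a marker while leaving the transition intact. Stain parallel wells for phospho-SUN-1, REC-8 and DNA. Have the software call entry where reduced nucleoplasmic REC-8, crescent-shaped nuclei and nuclear-envelope phospho-SUN-1 coincide across a region, since isolated stained nuclei may be dividing. Evidence for this marker loss rests on one allele combination, so compare the readouts by eye for each strain before accepting automated counts.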